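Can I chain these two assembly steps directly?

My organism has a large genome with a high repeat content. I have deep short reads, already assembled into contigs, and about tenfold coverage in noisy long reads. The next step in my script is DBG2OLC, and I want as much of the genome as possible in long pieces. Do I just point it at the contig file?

A draft made that way could be needlessly short and fragmented. The contigs guide long-read overlaps, and collapsed repeats or erroneous scraps guide them badly. Chart depth against length, find the single-copy band of long contigs, and keep only contigs over roughly 300 bp at about 0.5 to 1.5 times its depth. Try a lower floor for heterozygous samples. Dropping most contigs is fine, because the long reads still hold that sequence. The evidence is slim, so compare length, N50 and BUSCO recovery with an unfiltered run.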